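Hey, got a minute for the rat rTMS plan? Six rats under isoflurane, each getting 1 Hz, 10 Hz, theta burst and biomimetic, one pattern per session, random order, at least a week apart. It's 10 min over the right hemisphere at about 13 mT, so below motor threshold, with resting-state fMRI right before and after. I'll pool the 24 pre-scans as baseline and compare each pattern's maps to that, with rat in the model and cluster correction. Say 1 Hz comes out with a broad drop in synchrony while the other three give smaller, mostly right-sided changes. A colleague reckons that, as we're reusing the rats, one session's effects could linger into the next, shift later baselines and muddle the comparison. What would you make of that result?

Carryover is possible in principle, since magnetic stimulation can induce plasticity. To produce this result, however, a single ten-minute, subthreshold session would have to leave a substantial effect a week later, and that effect would have to fall preferentially on the 1 Hz sessions. Effects of single sessions generally fade over minutes to hours, with durable changes more typical of repeated daily treatment. Random order also means that any small residue would mostly add noise across patterns. The pre-scans allow a direct check, because meaningful carryover would make baselines vary with session number or the preceding pattern.

Isoflurane is another candidate, since every post-scan comes later in the anaesthetic and synchrony can drift with depth. But all four patterns share the same duration and handling, so drift should affect them similarly. It could contribute to changes common to all four, and without a sham its absolute share is unknown, but it does not readily explain a broad drop specific to 1 Hz. The smaller, mostly right-sided changes with the other patterns suggest that any shared global drift is modest.

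Pooling the baselines could mislead if the 1 Hz sessions happened to start with low synchrony. That would require a sizeable chance offset across several rats, which random order and accounting for rat make less likely. Subtracting each session's own pre-scan checks this, and contrasting those changes between patterns confirms that the difference goes beyond which clusters happened to pass threshold.

The result is best read as a pattern-dependent acute effect, with 1 Hz reducing synchrony more widely than the other three, whose effects are smaller and concentrated on the stimulated side. That conclusion applies to anaesthetised rats immediately after stimulation. Lingering effects from reusing the animals are an unlikely explanation, and the week-long gap with random order is a reasonable design to keep.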